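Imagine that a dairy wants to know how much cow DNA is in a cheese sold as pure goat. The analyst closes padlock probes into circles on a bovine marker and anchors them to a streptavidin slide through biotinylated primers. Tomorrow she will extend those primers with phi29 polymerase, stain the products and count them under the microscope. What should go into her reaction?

Most of us would reach for standard buffer, and our count would be unreliable. On this glass, products spread into weak, ragged smears. Some vanish below threshold, while others register as several objects. She should put 15 microliters of 50% PEG 4000 into each 50 microliter amplification. At that final 15%, each captured circle makes approximately one bright, round dot. Compaction oligonucleotides come nowhere close. The best concentration is known for just one kind of slide, so she should try 0, 10, 15 and 20% on hers, judging number, brightness and roundness.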